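Two hours in an ice bucket can cost a tube of mouse blood most of its plasma arginine. Ornithine climbs meanwhile, probably because an enzyme keeps turning one amino acid into the other. The analysis then describes the tube better than the mouse.

Heat is no surer a brake. The protein partners SpyCatcher and SpyTag can apparently continue bonding in storage after being boiled in detergent, possibly through refolding, which flatters the reaction's efficiency. Both samples carry on after the experimenter considers them finished.

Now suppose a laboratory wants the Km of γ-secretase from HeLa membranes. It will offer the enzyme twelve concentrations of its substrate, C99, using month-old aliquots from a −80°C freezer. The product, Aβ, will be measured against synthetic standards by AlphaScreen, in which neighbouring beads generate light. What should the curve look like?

Here too, a treatment is trusted to hold molecules still. The freezer replaces the ice and the boiling, and the stored C99 probably changes so that the Aβ later cut from it aggregates, possibly together with C99. Beads gripping different molecules in one clump would give excess light, most noticeably when product is scarce.

Expect, then, a healthy plateau, with lower points that may scatter, lag or jump, tempting a claim of cooperativity. This worsens with storage, especially beyond a week, although the evidence is qualitative and the direction of the Km error is unknown.

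Unlike the blood, the material to hurry here is an ingredient. Start reactions as soon as C99 is eluted, neutralized and quantified. Because synthetic standards behave well regardless, serially dilute real low-substrate reactions, and fit only data whose calculated concentrations fall in proportion.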